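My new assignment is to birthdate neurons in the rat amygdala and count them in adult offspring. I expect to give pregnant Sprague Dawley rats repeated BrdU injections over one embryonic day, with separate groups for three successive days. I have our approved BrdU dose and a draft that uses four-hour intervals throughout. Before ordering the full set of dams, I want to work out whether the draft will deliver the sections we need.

Those sections depend on the litters surviving birth and nursing. The warning I have comes from ICR mice given EdU. There, four-hourly injections at E10.5–E11.5 let more than half of the pups mature, yet frequent injections a day later, probably on the same schedule, leave almost all stillborn or abandoned. For that later day in those mice, the workable recipe is four injections of 15 mg/kg, six hours apart.

That doesn't establish what rats will tolerate with BrdU, so I can't import the recipe. It does tell me not to choose intervals for coverage alone, or let one successful day vouch for the next.

For each window, I will randomize a few concurrent dams to the planned injections or to none. I will try six-hour spacing at our approved dose as a starting point. Then I will compare pups weaned per pregnant dam, counting a lost litter as zero, and adjust the schedule if the injected dams fall behind. The main order goes in after those weaning counts.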